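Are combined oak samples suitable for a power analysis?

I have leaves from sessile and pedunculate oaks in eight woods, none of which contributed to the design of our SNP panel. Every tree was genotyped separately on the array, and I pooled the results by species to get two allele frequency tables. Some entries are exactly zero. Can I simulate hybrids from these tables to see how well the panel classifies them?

Arrays measure frequencies in physically mixed DNA imperfectly and may miss scarce alleles, which can inflate Fst and apparent classification power. That matters when several trees share a tube. Yours were genotyped separately and combined only in a table, so your zeros are real sample counts, subject to normal sampling error. There is no reason to push the species' frequencies together. Simulate parents and hybrids straight from your tables, classify them, and report the error rate for each class. Your woods are also independent of the panel's design, which covers selection bias.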